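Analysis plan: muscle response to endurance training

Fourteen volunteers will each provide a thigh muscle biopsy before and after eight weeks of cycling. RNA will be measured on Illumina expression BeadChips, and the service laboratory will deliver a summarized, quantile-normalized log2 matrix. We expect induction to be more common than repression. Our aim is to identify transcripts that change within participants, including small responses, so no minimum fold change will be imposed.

Quantile normalization can leave intensity-dependent bias when changes mostly share one direction. Pairing will not cancel a bias between visits, which could supply most of our small hits.

Before testing, we will therefore plot differences against average intensity, both between visits and between each sample x and a reference r, the probe-wise mean trimmed by 25% at each end. Flat plots will lead directly to paired tests. Tilted or curved plots will trigger correction.

From the N noncontrol probes, we will remove the (N − 5000)/4 whose within-sample ranks vary most across all samples, re-ranking and repeating for four rounds altogether. Only this common set will be used for fitting, to protect real induction. For each sample, we will fit x − r against (x + r)/2 by lowess with span 0.25, then subtract the interpolated curve from every probe.

This assumes many unchanged transcripts throughout the intensity range. Support for the method comes from Affymetrix data and simulations, so we will verify flatter plots and lower replicate variance here, and report paired results with and without correction.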